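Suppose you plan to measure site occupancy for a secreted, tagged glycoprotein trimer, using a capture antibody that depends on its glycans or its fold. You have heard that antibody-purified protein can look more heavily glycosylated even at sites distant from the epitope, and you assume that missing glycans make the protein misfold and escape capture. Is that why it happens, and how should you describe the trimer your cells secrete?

Most people would first discard the sites near the epitope and trust the rest. That fails for BG505 SOSIP, where PGT145 capture gives over 20% higher occupancy than tag capture with size exclusion at a few sites, including distant gp41 sites.

The antibody seems to select a better-glycosylated subset, but misfolding as the link is conjecture. The gap might also come from glycan-poor monomers or dimers contaminating the tag-purified trimer. The following steps are useful under either account.

1. Divide a single harvest in two, so that culture differences cannot enter the comparison.
2. Purify one half with your antibody and the other on Ni-NTA, which binds a His tag without needing glycans.
3. Take the trimer peak from size exclusion of the nickel eluate, because the tag also captures smaller forms.
4. Compare every site separately. Averages conceal local gaps, and your system may differ at other sites than BG505 does, or nowhere.
5. Check any disagreement in a new harvest, to exclude a one-off preparation error.
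6. Use either route if they agree within error. If the gap repeats, describe your trimer with both values, each attributed to its route.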